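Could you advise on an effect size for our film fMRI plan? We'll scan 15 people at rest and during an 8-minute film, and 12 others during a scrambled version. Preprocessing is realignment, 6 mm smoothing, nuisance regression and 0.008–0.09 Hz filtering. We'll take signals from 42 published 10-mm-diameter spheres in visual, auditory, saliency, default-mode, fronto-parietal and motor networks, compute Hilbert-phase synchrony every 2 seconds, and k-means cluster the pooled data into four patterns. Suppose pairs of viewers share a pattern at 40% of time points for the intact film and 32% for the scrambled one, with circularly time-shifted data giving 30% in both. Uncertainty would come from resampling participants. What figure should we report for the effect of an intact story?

I'll trace the signal from the film to the percentage. The spheres keep only a small part of the brain, so I wonder whether their placement could create the difference. They are published locations spanning six sensory and association networks, and they are the same in both groups. Signals within networks are strongly correlated, particularly after smoothing, so another reasonable parcellation would probably shift the percentages without reversing the contrast. That limits the claim to these networks, but gives me no reason to adjust the number.

Filtering then discards fast fluctuations, the Hilbert phase discards amplitude, and clustering reduces what remains to four labels. Could those steps manufacture agreement? Slow signals and common patterns certainly make viewers match by chance, but circular shifting preserves each person's pattern frequencies and nearly all their dwell times while breaking alignment to the film. It gives 30% in both groups, so that contribution is measured and equal. Pooled clustering also means that the labels have the same meaning throughout.

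Finally, I ask what the excess represents. The intact film's 10 points above chance include shared responses to pictures and sound as well as story. The scrambled version estimates what survives without coherent order, which is 2 points, provided everyone sees the same scrambled sequence. Very rapid cuts would disrupt more than narrative, so I'd state the segment length.

I'd report 8 percentage points more pairwise pattern agreement for the intact film, calculated as (40 − 30) − (32 − 30), with all the component percentages alongside. I'd avoid calling it fivefold, since that ratio rests on a small, uncertain denominator. For the 95% interval, I'd resample the 15 and 12 participants separately, exclude pairings of a person with their own duplicate, and recompute the baseline-corrected difference each time.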